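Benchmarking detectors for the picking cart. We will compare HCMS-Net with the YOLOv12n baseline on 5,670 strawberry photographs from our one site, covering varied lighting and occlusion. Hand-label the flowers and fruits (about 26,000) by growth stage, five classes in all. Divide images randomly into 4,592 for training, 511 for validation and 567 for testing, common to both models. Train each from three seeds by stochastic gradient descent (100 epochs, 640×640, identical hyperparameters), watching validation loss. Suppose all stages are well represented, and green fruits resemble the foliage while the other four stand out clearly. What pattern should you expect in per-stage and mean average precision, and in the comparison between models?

The images are split only once, so the three seeds measure variation in training, but not the luck of the draw. Could that draw favour one detector? At about 4.6 objects per photograph, the test set holds roughly 2,600 objects, with hundreds in each stage. Both models learn from the same images and face the same test, so an easy or hard draw largely moves their scores together. To manufacture a sizeable lead, the 567 random photographs would have to be heavily enriched in scenes that suit only one architecture, which is unlikely. The split could reorder a near tie, but is adequate for finding a difference that matters to the cart.

Expect green fruit to have the lowest average precision in both models. Berries that blend into the canopy will be missed, lowering recall, and some leaves will be called fruit, lowering precision, especially under shade and occlusion. The four conspicuous stages should score high and fairly close together. Mean average precision weights the five classes equally, so it will sit below the average of those four by one fifth of the green fruit's deficit.

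The design does not tell us which model will win, but the easy stages leave little room for improvement, so any real gap should be widest on green fruit. Report per-stage and mean scores with their spread across seeds. If HCMS-Net leads clearly and consistently, read it as the better detector for this site under these training settings.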